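A gonad biologist would naturally assume that Foxl2 without Sox9 identifies an ovarian granulosa cell. I read that in sex-reversing fetal mice, supporting-like cells satisfy that rule too and swell the count. A further stain, for Pax8, should help expose them.

My other reading concerned helper T cells positive for CD25 and CD127. They are mostly conventional in blood, but can look regulatory in breast tumours, possibly through conversion, so the familiar classification mixes lineages. Neither definition stays exclusive away from home.

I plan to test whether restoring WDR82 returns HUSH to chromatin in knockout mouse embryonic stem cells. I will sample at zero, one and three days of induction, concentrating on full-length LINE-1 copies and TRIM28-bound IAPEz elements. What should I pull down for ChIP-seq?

My bait will define what I call HUSH, so any other binding by that protein will contaminate the tally. MPP8 would be my Foxl2, because it also occupies chromatin independently. In the knockout it is raised at TRIM28-bound LTR targets, although HUSH is depleted. A successful rescue might therefore lower MPP8 there, and I would read recovery as further loss.

My extra identifier can be more direct than Pax8, since TASOR defines the complex I want. I will tag endogenous TASOR and profile both subunits at every time, including wild-type cells. I'll plot MPP8 separately for TRIM28-bound and unbound sites, and score rescue by the return of TASOR.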